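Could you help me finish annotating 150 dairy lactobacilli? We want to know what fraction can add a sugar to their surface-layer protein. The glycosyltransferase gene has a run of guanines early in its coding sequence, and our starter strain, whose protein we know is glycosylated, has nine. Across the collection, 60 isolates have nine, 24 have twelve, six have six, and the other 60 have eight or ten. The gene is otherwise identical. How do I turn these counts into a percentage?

Most people would first add up everything in frame, which here means six, nine and twelve, and report 60%. But the run also encodes part of the enzyme. Twelve bases add an amino acid and six remove one, and even one extra glycine in a glycine run can abolish detectable activity. Thirty of your isolates therefore encode proteins that nobody has shown to work.

1. Make separate columns for reading frame and function, and subtract your proven length, nine, from each observed length.
2. Predict ON for the 60 isolates with a difference of zero.
3. Predict OFF for eight and ten. Their differences are not divisible by three, and the frameshift comes too early to spare the enzyme.
4. Enter six and twelve as "in frame, function unresolved" and keep them out of the ON count. In a binary column, leave them missing.
5. Report a range from ON/total to (ON + unresolved)/total. Yours is 60/150 to 90/150, or 40% to 60% predicted active.
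6. To narrow it, assay glycosylation in several independent isolates at each unresolved length, beside the starter strain and a frameshifted control. Recheck the run in the cultures you harvest, because its length can change during growth.
7. Before accepting a negative, confirm that the surface-layer protein is present. Use mass spectrometry or denatured samples, since neighbouring sugars can hide an antibody's target on whole cells.
8. Call a length ON if the sugar is consistently present and OFF if it is consistently undetectable. If isolates sharing an allele disagree, inspect the other glycosylation genes.

The evidence for such sensitivity comes from a single enzyme, and yours may tolerate both changes. The assay will tell you. Start with twelve, which accounts for 16 of the 20 percentage points in doubt.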